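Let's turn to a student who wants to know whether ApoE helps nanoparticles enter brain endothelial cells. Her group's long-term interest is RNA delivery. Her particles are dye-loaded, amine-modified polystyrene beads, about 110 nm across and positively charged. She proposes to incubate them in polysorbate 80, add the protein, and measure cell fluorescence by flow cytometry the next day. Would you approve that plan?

I would. You might remember that this surfactant can stop cells from taking up siRNA polyplexes, even when the particles look healthy in buffer. That warning applies to assemblies of polymer and RNA held together by opposite charges. Now, what is in her tube? She has polystyrene beads. They may resemble polyplexes in size and charge, but they are solid, and precoating solid particles to attract ApoE is standard practice. So she keeps both incubations, quenches or excludes surface fluorescence as usual, and compares beads with and without the protein.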